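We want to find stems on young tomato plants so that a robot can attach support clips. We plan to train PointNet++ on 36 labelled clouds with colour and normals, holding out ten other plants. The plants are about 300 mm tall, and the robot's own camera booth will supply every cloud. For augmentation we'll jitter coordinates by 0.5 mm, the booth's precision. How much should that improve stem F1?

The usual concern would be a mismatch between training images and what the robot sees, but you use the same booth for both. I'd look instead at the fact that you have few examples and are varying them only as much as your instrument would.

A large network can learn a small training set by heart. A disturbance that leaves every example practically where it was probably does nothing to prevent this, whereas one that makes position unreliable may push the network towards cues that carry over to new specimens.

Your jitter is under 0.2% of plant height, so the network will meet essentially the same 36 plants every epoch. Expect almost no improvement. You might then decide that jitter is useless, or that the robot needs better cameras, with a cheap gain still untried.

For small tomato sets with colour and normals, jitter of 4-11% of height can add about 15 points of stem F1, although the evidence is narrow and the explanation untested. For you that means 12-33 mm, enough to make the stems unrecognisable. Clip placement will still use sharp coordinates, because only training clouds get the noise.

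Scale each plant to unit height and compute normals first. At every load, add fresh Gaussian noise to the coordinates, with clipping disabled and colours, normals and labels unchanged. Compare σ = 0, 0.02, 0.04, 0.08 and 0.12 over several seeds, going higher if validation stem F1 is still rising. Choose a value on the plateau, however ruined the clouds look, and confirm it on plants that played no part in the choice.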